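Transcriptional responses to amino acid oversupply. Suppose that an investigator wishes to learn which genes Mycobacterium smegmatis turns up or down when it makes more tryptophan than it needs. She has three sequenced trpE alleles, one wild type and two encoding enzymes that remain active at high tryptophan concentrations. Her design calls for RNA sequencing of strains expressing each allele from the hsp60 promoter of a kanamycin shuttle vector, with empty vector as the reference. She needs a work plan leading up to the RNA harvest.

Most people would begin by transforming the ligations into DH5α and preparing plasmid. That can succeed for the wild type and give no correct clone of either variant. The hsp60 promoter functions in E. coli, where unregulated TrpE probably harms the cell by consuming chorismate or making excess anthranilate. Neither rich broth nor the lack of the enzyme's second subunit is a dependable safeguard. Further colony picking seldom helps, and a rare survivor may carry an inactivated gene, which would make the RNA comparison meaningless.

The variants should therefore be established directly in the mycobacterium.

1. Have electrocompetent M. smegmatis ready before ligating. Only the wild-type and empty plasmids should be prepared through E. coli.
2. Cut the vector with two incompatible enzymes, or dephosphorylate it, to suppress background. Include a ligation without insert.
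3. Desalt into water and electroporate most of each variant ligation, starting with a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω. Treat the no-insert control alike.
4. Spread all the recovered cells on 25 µg/mL kanamycin and incubate for three to five days. Expect far fewer colonies than intact plasmid gives.
5. Screen with one vector primer and one insert primer, which establishes orientation and ignores the chromosomal copy. The more colonies the control has, the more candidates need testing.
6. Amplify the promoter and complete insert from positives, then digest and sequence the products. Do not return the plasmids to E. coli for this.
7. Before harvesting RNA, test fluoro-anthranilate susceptibility in medium lacking tryptophan. The dominant variants should lower it, while the wild-type construct should match empty vector.

This advice rests on sparse, qualitative experience with BCG, and the toxicity has not been directly demonstrated. The leftover ligations offer a check: if DH5α yields only the wild-type construct, selection against the variants is likely. If that construct fails too, examine the ligation and competent cells first.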